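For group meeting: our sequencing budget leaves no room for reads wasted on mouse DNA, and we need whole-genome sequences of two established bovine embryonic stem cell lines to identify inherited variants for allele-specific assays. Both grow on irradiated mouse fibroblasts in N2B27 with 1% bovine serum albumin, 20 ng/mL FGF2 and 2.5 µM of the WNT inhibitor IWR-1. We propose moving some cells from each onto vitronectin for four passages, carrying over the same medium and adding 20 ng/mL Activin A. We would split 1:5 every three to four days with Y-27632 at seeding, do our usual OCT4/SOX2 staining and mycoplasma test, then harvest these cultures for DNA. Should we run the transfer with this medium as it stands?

Let's start with how much mouse DNA could reach the harvest. Irradiated fibroblasts don't divide, so even if every one survives and reattaches, each 1:5 split dilutes them fivefold as the stem cells grow back. Four splits give 625-fold dilution. If feeders start at a generous 30% of cells, we end near 0.05%, or about 0.25% if the first transfer gives no dilution. The genomes are similar in size, so the read fraction should be comparable, and even doubling it for feeders arrested with replicated DNA leaves a negligible cost. Debris from dead feeders goes out with the medium changes.

That arithmetic needs the bovine cells to keep growing, so what do we lose with the feeders? Mainly it's an attachment surface and secreted support, particularly Activin-type signalling. Vitronectin supplies the first, and 20 ng/mL Activin A is a sensible dose for the second. FGF2, WNT inhibition and albumin all stay as they were, and Y-27632 covers survival at seeding. I don't see a necessary function left unfilled.

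Can they keep up with the splits? Fivefold growth is about 2.3 doublings, so we need one every 31 to 41 hours, which is a modest demand for established embryonic stem cells. Yield shouldn't limit us either, since a million cells hold about 6 µg of DNA.

Then could two weeks of adaptation distort the genotype? We're adding only about nine doublings in bulk culture, without cloning, so a new mutation is very unlikely to approach the 50% allele fraction of an inherited heterozygous variant. Some differentiation wouldn't alter those variants, and the OCT4/SOX2 staining would show a major change anyway. Mycoplasma could waste reads too, but that test is already planned.

So yes, I'd run the transfer with the medium as proposed and harvest after the fourth passage.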